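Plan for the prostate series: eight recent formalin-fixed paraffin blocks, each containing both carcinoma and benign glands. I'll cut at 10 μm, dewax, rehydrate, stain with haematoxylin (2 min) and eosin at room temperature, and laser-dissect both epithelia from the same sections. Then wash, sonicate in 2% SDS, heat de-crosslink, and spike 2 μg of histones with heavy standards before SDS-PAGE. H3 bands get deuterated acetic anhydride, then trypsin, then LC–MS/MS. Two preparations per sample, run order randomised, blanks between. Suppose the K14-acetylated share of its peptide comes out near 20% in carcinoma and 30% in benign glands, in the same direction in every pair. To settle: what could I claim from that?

Let's ask what could selectively remove a third of the acetylated signal. Haematoxylin and eosin bind noncovalently, and acetyl-lysine is a stable amide that minutes of room-temperature staining won't hydrolyse. Washing, SDS and electrophoresis separate most dye from H3 before digestion. Both epithelia also share the same fixation and staining, so we have no plausible ten-point bias there.

Could derivatisation run short? Our 2 μg of histones contains roughly 30 pmol of H3, or 0.4 nmol of lysines. Even one microlitre of anhydride supplies about 10 μmol, ample despite competing hydrolysis. The added acetyl groups are 3 Da heavier, so we won't count them as native.

We do need to distinguish K14 from K9, because their singly acetylated forms of peptide 9–17 have identical masses after labelling and essentially coelute. Fragment ions separate them, and K9 acetylation is usually only a few percent at most, too little to explain this gap.

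We can therefore claim that relative H3K14 acetylation is lower in carcinoma than in matched benign epithelium in these eight cases, by about ten percentage points, or a third. Eight concordant pairs give a two-sided sign-test p of about 0.008. This establishes an association, leaving its cause and the affected genes open.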